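A measurement that takes in neighbouring material overstates its target, especially a small one. Calipers placed on a mouse's cheek span muscle as well as tumour, and can register a substantial volume when almost no tumour exists. Groups matched on those readings may really be unequal, however often the readings are repeated.

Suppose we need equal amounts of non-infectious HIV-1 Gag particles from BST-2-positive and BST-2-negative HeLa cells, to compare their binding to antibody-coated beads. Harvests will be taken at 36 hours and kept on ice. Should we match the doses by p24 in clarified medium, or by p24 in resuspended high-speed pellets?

Matching on totals equalises the target only if the extras make up equal shares. Free p24 is the muscle here, and probably forms more of the BST-2-positive harvest. That sample would supply too few particles, which could be mistaken for poor binding.

Use pellets. Restricted medium may contain mostly non-pelletable antigen, so its apparent 5–8-fold shortfall, a probable minimum, can be roughly 20–40-fold in particles. This isn't seen in every laboratory, so verify it as you go.

1. Set aside input, then spin at 23,000 g for three hours.
2. Balance pellet and supernatant p24 against input, and compare pelletable fractions.
3. Check by immunoblot that Gag processing is similar.
4. Dose the resuspended pellets by their own p24.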